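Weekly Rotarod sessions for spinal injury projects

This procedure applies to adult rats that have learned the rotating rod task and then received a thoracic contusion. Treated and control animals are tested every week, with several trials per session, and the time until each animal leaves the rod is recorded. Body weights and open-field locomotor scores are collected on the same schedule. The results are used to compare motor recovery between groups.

1. Fix the definition of an attempt and the analysis before testing. Count forepaw grasping with effort to stay on, which even paraplegic rats should manage. This criterion is unvalidated and unsuitable when forelimbs are impaired.
2. Working blind, film each placement and record attempt status before latency. A third to a half of trained rats may not try after injury, and scoring them 0 s adds variance and shrinks group differences.
3. Time every attempt, entering 0 s if the rat tries but cannot support itself. Discarding these zeros would exaggerate recovery.
4. If a rat fails to grasp, releases without effort or jumps, rest it and retry twice. Check its health and cage-lid grip, since pain or weakness can resemble unwillingness. Code persistent non-attempts as refusal, with latency blank.
5. Average attempted trials. A session with none is missing, because ability went unmeasured.
6. Report refusals by group and week, and rerun the analysis with them as zeros, because refusal may reflect impairment.
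7. Have a second blinded rater code the films, to check that the judgment is reproducible.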